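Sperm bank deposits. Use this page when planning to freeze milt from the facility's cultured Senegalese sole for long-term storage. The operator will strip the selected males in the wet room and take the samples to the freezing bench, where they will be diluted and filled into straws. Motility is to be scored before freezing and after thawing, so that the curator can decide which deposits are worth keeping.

1. Load the syringe with 200 µl of modified Leibovitz before stripping. Cultured sole milt collected dry and diluted minutes later has lower motility and keeps less well chilled. Any benefit after thawing is unknown, but this is a reasonable starting point for freezing.

2. Draw 50 µl of milt directly into the medium, urine included, so that it never waits undiluted.

3. Keep it over ice and work promptly, because motility still falls within hours.

4. Allow for the 1:4 dilution when adding cryoprotectant, and aim to begin the freezing protocol within 30 minutes of stripping.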